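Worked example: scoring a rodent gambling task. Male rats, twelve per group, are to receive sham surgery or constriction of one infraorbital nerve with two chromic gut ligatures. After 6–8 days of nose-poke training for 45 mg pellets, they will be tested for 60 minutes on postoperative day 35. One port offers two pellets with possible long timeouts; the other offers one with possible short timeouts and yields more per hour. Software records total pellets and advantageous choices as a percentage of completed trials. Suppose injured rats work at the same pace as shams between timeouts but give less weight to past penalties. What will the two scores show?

The obvious reading is that both scores will fall in the injured group. A rat that gives less weight to past penalties is drawn towards the two-pellet port, which lowers its percentage of advantageous choices. It then spends more of the fixed hour in long timeouts, so it earns fewer pellets despite collecting more on each win.

What could undo this is the site of the injury. The infraorbital nerve supplies the whisker pad, and a rat with a sore face might poke or eat more slowly, losing pellets for reasons unrelated to its decisions. That would require a slower working pace, however, and here the groups work equally fast between timeouts. Any shortfall in completed trials therefore comes from the penalties their choices incur. The choice score is also a percentage of completed trials, so completing fewer does not in itself lower it.

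The size of the pellet loss depends on the payoff schedule. For illustration, if exclusive use of the one-pellet port yields 150 pellets an hour and the other yields 100, shifting a fifth of the session's time to the poorer port costs ten pellets. The loss can thus be modest even when the preference changes clearly.

The obvious reading holds. On average, injured rats will make a lower percentage of advantageous choices and earn fewer total pellets than shams.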